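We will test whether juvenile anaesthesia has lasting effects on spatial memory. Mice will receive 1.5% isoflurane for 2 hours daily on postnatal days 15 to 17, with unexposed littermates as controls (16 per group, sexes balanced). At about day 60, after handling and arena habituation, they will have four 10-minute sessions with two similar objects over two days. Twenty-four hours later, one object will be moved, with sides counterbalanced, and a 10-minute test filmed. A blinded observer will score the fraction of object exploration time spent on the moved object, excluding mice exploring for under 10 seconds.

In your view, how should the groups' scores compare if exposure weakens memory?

Let's start with what drives the score. Mice tend to investigate whatever has changed, so one that remembers the layout should favour the moved object. One that has forgotten has no reason to prefer either, and with sides counterbalanced we expect such mice to average 0.5.

Now, could early anaesthesia change activity or interest in objects instead? We are testing about six weeks later, so lingering sedation is out. A lasting change in activity is possible, but our score is a fraction: a mouse that halves its time at both objects gets the same result. Very low exploration would make that fraction noisy, which our 10-second cutoff guards against.

We might also wonder whether less curious mice would learn less in training. With habituation and 40 minutes of access to just two objects, though, exploration would have to fall a long way before they missed the layout. That is unlikely here, and comparing total exploration times and exclusions between groups would reveal a change so large.

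So if exposure weakens memory, we expect the exposed group to score lower than its littermates. As a rough guide, controls should spend 0.60 to 0.70 of their exploration time on the moved object, while exposed mice should sit nearer 0.50, reaching chance if they retain nothing at 24 hours. We wouldn't expect them to fall reliably below 0.50, since that would itself imply recognising the change.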